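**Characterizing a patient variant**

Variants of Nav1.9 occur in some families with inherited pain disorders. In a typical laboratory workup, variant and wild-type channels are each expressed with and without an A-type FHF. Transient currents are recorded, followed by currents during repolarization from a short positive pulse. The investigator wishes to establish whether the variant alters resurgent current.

Compare the channels early in repolarization, since wild-type FHF-mediated resurgence is greatest at approximately 2 ms. The nondecaying current that emerges over tens of milliseconds requires no FHF and probably represents window current. A variant that enlarges it could falsely appear to gain resurgence if overall maxima are used, or lose resurgence if final current is subtracted.

Because variants may change kinetics, use each channel's FHF-free traces to locate the interval between tail decay and slow growth. Normalize the leak-subtracted peak within it to peak transient current, and tabulate the sustained component as a separate property.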